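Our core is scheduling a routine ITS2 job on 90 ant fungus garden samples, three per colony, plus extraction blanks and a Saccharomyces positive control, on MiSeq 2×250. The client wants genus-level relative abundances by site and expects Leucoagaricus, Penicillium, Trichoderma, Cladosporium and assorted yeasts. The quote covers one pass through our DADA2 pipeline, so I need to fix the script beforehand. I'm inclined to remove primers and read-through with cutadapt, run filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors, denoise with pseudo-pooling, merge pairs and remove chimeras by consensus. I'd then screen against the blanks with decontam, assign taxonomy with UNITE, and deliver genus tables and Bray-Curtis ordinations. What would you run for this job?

The step I would worry about is maxEE on reads that still have their poor tails. It removes bad reads, but it can also select among fungi, because quality depends partly on sequence. A homopolymer or GC-rich stretch can degrade the rest of nearly every read from one taxon, while short amplicons shed their worst cycles when cutadapt removes read-through. Since truncQ=2 trims very little, an affected genus could be largely discarded. I can't be sure Leucoagaricus behaves this way, but it should dominate these gardens, so losing it would inflate every mould and yeast and reshape the ordinations. Your Saccharomyces control could look perfect throughout.

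Merging also selects by length, although ITS2 amplicons from your named genera should overlap at 2×250 with the usual primers. That margin shrinks with trimming, so a fixed truncLen would be a poor remedy. Pseudo-pooling can promote recurring contaminants along with rare variants, but those should barely move genus proportions. Cultivar reads leaking into the blanks are also unlikely to mislead decontam's prevalence test, since the cultivar should be at least as prevalent in the gardens. Consensus chimera removal and UNITE are both suitable at genus level.

I would run your pipeline with sliding-window quality trimming between cutadapt and filterAndTrim, for example Trimmomatic in paired mode with SLIDINGWINDOW:5:20, so that reads lose their bad tails before maxEE judges them. Because this may cost some pairs their overlap, have the same script classify the denoised forward reads too, and deliver the forward-only tables and ordinations for all samples if any genus above 1% of forward reads loses more than a fifth of its share on merging. It all still fits in one pass.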